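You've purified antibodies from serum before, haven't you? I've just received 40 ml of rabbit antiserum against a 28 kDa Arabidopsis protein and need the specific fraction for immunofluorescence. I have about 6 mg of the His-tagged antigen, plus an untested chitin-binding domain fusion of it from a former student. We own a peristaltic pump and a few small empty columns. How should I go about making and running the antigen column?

I haven't done bench work myself, but I'd couple the His-tagged antigen covalently, since the untested fusion could leach from chitin during elution.

1. Dialyse 3 mg into 0.1 M bicarbonate, 0.5 M NaCl, pH 8.3.
2. Couple overnight at 4 °C to 1 ml NHS-activated agarose, then block with ethanolamine.
3. Prewash with 0.1 M glycine, pH 2.5, then PBS.
4. Dilute 10 ml serum twofold in PBS, filter, and recirculate cold overnight at 0.3 ml/min. Keep the flow-through.
5. Wash to baseline with PBS containing 0.5 M NaCl.
6. Elute with the glycine, collecting 0.5 ml fractions into 50 µl of 1 M Tris, pH 8.5. Re-equilibrate immediately and dialyse the peak into PBS.

Remove anti-tag antibodies on an unrelated immobilised His-tagged protein, and validate staining on knockout tissue.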